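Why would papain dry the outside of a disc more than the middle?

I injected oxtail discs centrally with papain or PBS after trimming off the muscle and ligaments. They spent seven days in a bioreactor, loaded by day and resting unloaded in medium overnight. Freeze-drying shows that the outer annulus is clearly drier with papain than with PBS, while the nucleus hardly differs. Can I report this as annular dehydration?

Your trimmed discs spent every night free to swell, and both of your groups were cultured. Under those conditions the control outer annulus can rise above its fresh water content, so your papain discs may be about where they started.

Repeat with each tail's discs randomized among PBS, papain and a day 0 group sampled at dissection. Keep rinsing identical and harvest the cultured discs at the same hour. Weigh about 50 mg per region immediately, freeze-dry to constant mass, and divide the mass lost by the wet mass. Compare all three groups pairwise, with tail in the model and adjusted confidence intervals.

Report dehydration if papain is below day 0. If PBS is above day 0 and the interval for papain minus day 0 sits inside a preset margin, report absent swelling, without claiming protection. If they moved in opposite directions, report both.

This rests on little evidence and other labs get mixed results, so try fresh versus PBS first. Also assay glycosaminoglycan, since a well-digested nucleus can still rehydrate almost fully.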